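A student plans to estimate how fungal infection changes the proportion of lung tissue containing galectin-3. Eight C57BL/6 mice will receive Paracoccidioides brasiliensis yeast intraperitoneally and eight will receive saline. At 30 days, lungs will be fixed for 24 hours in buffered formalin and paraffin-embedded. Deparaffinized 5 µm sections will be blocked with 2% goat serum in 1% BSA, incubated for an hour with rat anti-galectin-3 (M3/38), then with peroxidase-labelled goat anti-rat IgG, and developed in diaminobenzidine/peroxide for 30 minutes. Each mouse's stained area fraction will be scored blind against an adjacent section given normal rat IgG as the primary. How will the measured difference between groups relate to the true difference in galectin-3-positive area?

Let's list what could turn brown besides galectin-3. We have no peroxide quench, so red cells and granulocytes may develop DAB, especially over 30 minutes. The anti-rat secondary may also recognize mouse IgG unless it is cross-adsorbed. Both backgrounds could rise with infection and inflate the raw stained area. But our adjacent section has the same inflammation, secondary and development, so it displays both, and we score each mouse against its own background.

Could that correction remove real signal? Where a galectin-3-positive cell is also brown in the control, subtracting areas loses it. To erase the difference, background would have to cover much of the newly positive tissue. We expect most of that tissue to be macrophage infiltrate, where galectin-3 is abundant and peroxidase activity after paraffin processing is weak. Red cells and granulocytes are mostly separate, recognizable profiles, and cross-reactive IgG staining should usually be paler. So we might lose a little area, but probably not much.

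What about the yeast? Normal rat IgG would reveal general stickiness of the fungal wall, though not a cross-reaction peculiar to M3/38. We have no particular reason to expect one from this monoclonal, and host galectin-3 bound to fungal surfaces would be real antigen. Yeast would also have to occupy an area comparable to the group difference, which is unlikely when host cells make up most of a lesion.

So we expect the control-corrected difference to track the true difference in direction and approximate size, most likely showing an increase where infection has recruited macrophages to the lung. We should use one threshold throughout and divide by tissue area, excluding airspaces. A peroxide quench and mouse-adsorbed secondary would give cleaner slides, but the planned comparison should give a fair estimate of detectable galectin-3-positive area.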